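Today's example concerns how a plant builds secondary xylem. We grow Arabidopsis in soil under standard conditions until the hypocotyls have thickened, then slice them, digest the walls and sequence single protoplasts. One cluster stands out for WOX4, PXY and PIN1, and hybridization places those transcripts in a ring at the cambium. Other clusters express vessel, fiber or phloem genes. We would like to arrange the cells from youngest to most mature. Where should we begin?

Most of you would start the trajectory in the cluster with the cambial markers, and here you would be right.

Recall when that choice goes wrong. In a peeled poplar stem, most initials leave with the bark, and ray parenchyma, which expresses the same three genes, can take their place at the top of the ranking. Rays cross the young xylem, so even hybridization seems to agree. There you would identify rays, vessels and fibers against microdissected transcriptomes before drawing arrows. Laboratories report mixed results on that reversal, so test for it whenever you have such material.

But our plant is normally grown Arabidopsis, which makes no rays. Nothing here calls for a ray reference.

So place the root in the cambial cluster and compute pseudotime outward along the xylem and phloem branches. Make the ordinary check that meristem genes fade and secondary-wall genes climb toward vessels and fibers. Then present the ordering as a hypothesis, as you would any trajectory made without lineage tracing.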